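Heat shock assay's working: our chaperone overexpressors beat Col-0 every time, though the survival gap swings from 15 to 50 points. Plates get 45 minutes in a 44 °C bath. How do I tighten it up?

Uneven heat delivery is the likeliest cause, since small differences at 44 °C shift survival sharply.

1. Pour a fixed agar volume, such as 25 mL, and start plates at the same temperature.
2. Seal and fully submerge them, unstacked, in a circulating bath. Check warming with a probe in a dummy plate.
3. Put both genotypes on every plate, swapping positions, with about 40 evenly spaced seedlings each.
4. Use matched seed batches, and fix seedling age and time of day.
5. Try 30, 40, 50 and 60 minutes once, then choose the time leaving 10 to 20% of Col-0 alive.

Score blind after seven days' recovery, treating at least four plates per run as replicates and run as a block. Some swing will remain, but winning every time is already convincing.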